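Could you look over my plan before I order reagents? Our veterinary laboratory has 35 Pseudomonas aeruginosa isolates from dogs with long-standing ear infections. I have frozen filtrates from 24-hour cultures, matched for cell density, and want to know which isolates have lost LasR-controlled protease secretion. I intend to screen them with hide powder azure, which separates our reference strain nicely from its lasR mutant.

Order skim milk agar and Elastin-Congo Red, and test every filtrate on both. A lasR mutant can digest hide powder normally despite losing most of its activity against casein and elastin. This varies with strain background, so your reference pair cannot vouch for the ear isolates. Set cutoffs between proficient and deficient controls, preferably including clinical pairs. Score two low results as reduced, whatever hide shows, and two retained results as intact. Repeat any splits. The evidence is limited and may not transfer to canine isolates, so compare the substrates on your controls.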